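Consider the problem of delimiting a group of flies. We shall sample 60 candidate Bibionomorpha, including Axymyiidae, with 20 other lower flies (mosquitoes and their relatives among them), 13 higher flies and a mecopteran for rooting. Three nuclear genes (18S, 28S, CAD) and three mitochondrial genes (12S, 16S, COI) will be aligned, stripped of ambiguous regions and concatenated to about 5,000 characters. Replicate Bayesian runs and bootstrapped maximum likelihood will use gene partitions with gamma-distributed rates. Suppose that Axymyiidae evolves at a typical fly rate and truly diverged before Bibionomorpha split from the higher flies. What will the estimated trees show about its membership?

The trees should place Axymyiidae outside Bibionomorpha, branching off before the split between the remaining Bibionomorpha and the higher flies. Its exclusion would be correct.

One might suspect that the fast-evolving mosquitoes and their relatives had drawn it out of the group by long-branch attraction. That artefact is strongest when two lineages have both accumulated unusually many changes and the analysis mistakes their convergences for shared ancestry. Here Axymyiidae evolves at an ordinary rate, the sampling of other lower flies breaks up long branches, and both methods allow for multiple substitutions and rate variation among sites. Moreover, the family truly lies outside the group. Any residual pull towards the mosquitoes could affect which lower flies it sits beside, but would not change the verdict on membership.

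Support for its exact position may be modest, since ancient, closely spaced splits leave little signal in 5,000 characters. The expected delimitation is nevertheless a Bibionomorpha without Axymyiidae, more closely related to the higher flies than to that family.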